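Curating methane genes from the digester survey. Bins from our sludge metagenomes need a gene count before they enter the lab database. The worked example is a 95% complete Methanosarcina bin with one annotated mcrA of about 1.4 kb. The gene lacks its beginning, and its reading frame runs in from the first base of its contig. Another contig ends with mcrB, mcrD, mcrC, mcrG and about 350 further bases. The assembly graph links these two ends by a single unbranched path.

A short, isolated mcrA can conceal a second locus in ANME-1, where a truncated copy lies between integrases and the operon copy goes uncalled at a contig end. Here the gene runs off its own contig and connects directly to the rest of a Methanosarcina operon. The boundary explains its length, so handle it as an ordinary split gene.

1. Join the contigs along the graph path, removing any assembler overlap so that no bases are counted twice.
2. Map the reads to the joined sequence, as for any manual join. Even depth and correctly spaced pairs show that the junction is sound.
3. Call genes again, because the earlier coordinates describe a partial gene. Expect one continuous mcrA of about 1.7 kb after mcrG.
4. Enter one mcrA in an mcrBDCGA operon, since the two pieces belong to the same gene. No search for an integrase-flanked duplicate is needed.
5. Save the original contig names with the record, so that others can trace the edit.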